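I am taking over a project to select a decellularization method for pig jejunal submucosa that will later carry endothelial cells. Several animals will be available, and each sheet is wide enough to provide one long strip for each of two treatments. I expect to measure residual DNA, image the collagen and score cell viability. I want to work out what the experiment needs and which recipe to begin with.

I should run every treatment on both the smooth and the wrinkled region of each sheet, and compare treatments within a region. The two lie side by side, and endothelial cells can survive much better on the smooth one, although DNA and collagen checks may not distinguish them. One long strip per treatment could make the worse method win, regardless of animal numbers. Flatness might help the cells, or wrinkles might hold residues, but the cause is unknown.

First I will remove the serosa, photograph the sheet and cut lengthwise along the visible boundary. Then I will cut pieces and randomize them to treatments within each animal and region. That doubles my groups, and it is the part I must not economize on.

My starting recipe will be protease inhibitors, followed by alternating hypotonic and hypertonic washes with Tergitol 15-S-9, rising from 0.1% to 1% w/v, and 10 mM sodium cholate. Next come isopropanol, Benzonase at 1500 U/cm² for 48 hours at 37°C, and antimicrobial disinfection. This gives better one-week viability than the Triton X-100 equivalent. It does leave some alpha-gal, the sheet stretches further circumferentially before failure than native tissue, and its performance once implanted isn't established.

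After seeding I will wait until day 7 to rank treatments, because the order on day 1 can flip. I will calculate treatment differences animal by animal, keeping the regions apart.

The advantages of smooth tissue and Tergitol are known for human umbilical vein cells in static culture on Duroc proximal jejunum. Other cells or more thorough washing might change them, so I won't discard wrinkled tissue yet. Before any pooling, I would put both regions from about three animals through one protocol and require a day-7 gap clearly smaller than my treatment effect.

I will proceed with four groups, and repeat any inherited comparison in which treatment followed side.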